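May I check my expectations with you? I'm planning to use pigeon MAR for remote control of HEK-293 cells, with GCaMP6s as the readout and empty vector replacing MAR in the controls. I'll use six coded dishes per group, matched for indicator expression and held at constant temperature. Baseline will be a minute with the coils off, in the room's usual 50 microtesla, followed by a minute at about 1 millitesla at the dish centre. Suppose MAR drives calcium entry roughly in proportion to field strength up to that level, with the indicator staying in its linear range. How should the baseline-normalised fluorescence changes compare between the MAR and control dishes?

Let's start with the baseline, because coils off still means 50 microtesla. With a proportional response, MAR is already driving about 5% of the entry it will drive at 1 millitesla. Could normalising to that hide the effect? If the full field adds fluorescence A to a field-free resting level of 1, our fractional change is 0.95A divided by (1 + 0.05A). For an illustrative A of 1, we get 0.90, so the loss is small. The room field would have to nearly saturate MAR to erase the response, and proportionality excludes that. Its direction shifts the total field by only about 5%.

We should also allow for calcium pumps and indicator kinetics. GCaMP6s responds within seconds, and pumping will limit the rise without cancelling sustained extra entry, so a minute should be enough.

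We therefore expect a clearly larger, positive baseline-normalised change in the MAR dishes, while the empty-vector dishes stay near zero apart from slight bleaching or drift. The MAR-driven entry rises about twentyfold, but fluorescence will rise by a smaller factor because the baseline includes ordinary resting calcium. Its exact size depends on how strongly MAR drives entry.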